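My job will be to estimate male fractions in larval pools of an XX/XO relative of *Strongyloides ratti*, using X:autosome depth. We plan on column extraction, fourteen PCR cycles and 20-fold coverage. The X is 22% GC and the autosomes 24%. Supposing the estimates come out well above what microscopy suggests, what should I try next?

I would be inferring abundance from whatever survives processing. If a step consistently loses one kind of sequence, more data will just reproduce the gap. Short-read bacterial assemblies are like that: transfer RNA genes in long repeats drop out, and extra coverage doesn't bring them back.

My selective step would be PCR, and my casualty the X. Too few X reads translate into too many males, so I might wrongly blame the microscopy.

In *S. ratti*, amplified XX samples can give a ratio of about 0.68, probably because the X is two points lower in GC. That alone mimics 64% males. Reports are mixed and my species is different, so this remains a suspicion.

Before buying more reads, I'll sequence replicate libraries of known females with identical input, polymerase, cycles, platform and filters. If I'm right, their ratio b should fall clearly below 1. I'll then recalculate each pool from its ratio R as 2(1 − R/b), assuming equal DNA per larva.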